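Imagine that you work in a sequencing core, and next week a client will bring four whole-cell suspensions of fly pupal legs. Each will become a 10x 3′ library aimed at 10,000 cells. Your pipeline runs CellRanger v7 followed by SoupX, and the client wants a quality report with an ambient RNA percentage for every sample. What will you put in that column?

Copying the pipeline's number could make a good preparation look dirty. With these legs, CellRanger regularly overshoots the expected cell count, and the extra low-UMI barcodes can push the percentage up. So recalculate it using only top-ranked barcodes, at several cutoffs around 10,000. Does it drop and settle? Do the barcodes you excluded lack markers of their own? If both answers are yes, rerun with `--force-cells=12000`, going higher if the low-UMI peak disappears. Then cut that peak away with a threshold chosen for that sample, and report the new percentage alongside the cap.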